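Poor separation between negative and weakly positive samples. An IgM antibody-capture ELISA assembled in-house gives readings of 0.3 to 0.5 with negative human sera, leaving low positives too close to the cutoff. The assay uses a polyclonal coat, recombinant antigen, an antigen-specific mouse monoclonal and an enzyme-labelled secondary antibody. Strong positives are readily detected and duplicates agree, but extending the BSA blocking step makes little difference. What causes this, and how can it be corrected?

The likeliest cause is the secondary antibody cross-reacting with the polyclonal coat or captured human IgM, which blocking cannot prevent. Next come excess conjugate or monoclonal, then rheumatoid factor or heterophile IgM binding the detection antibodies, although that usually affects only some sera.

One plate should distinguish these. Run several negatives and a weak positive in the complete assay, then omit antigen, monoclonal or serum in turn, and include coat plus secondary alone. Signal in those last wells indicates binding to the coat. Signal that needs serum but not monoclonal points to the secondary binding human IgM. For either, use a secondary adsorbed against human and coat-species Ig, and add 1 to 2% normal serum from the coat species to its diluent.

Background that needs serum and monoclonal but not antigen suggests heterophile activity, so add irrelevant mouse IgG at about 50 µg/mL. This requires a directly labelled monoclonal, because an anti-mouse secondary would detect the blocker. If background depends on antigen, reduce its concentration and try a casein diluent. If it needs monoclonal but neither serum nor antigen, check whether the monoclonal is an IgM, which some anti-human IgM coats capture directly, and if so switch to an IgG clone.

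Then titrate monoclonal against conjugate for the best ratio of weak positive to negative, aiming for negatives below 0.15. If separation remains poor, direct labelling removes the secondary altogether. Recalculate the cutoff with 50 to 100 negative sera once conditions are fixed.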